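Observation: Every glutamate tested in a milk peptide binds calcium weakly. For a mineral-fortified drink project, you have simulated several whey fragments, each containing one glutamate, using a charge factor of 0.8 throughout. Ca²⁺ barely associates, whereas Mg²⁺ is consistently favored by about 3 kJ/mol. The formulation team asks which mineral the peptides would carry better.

Such a steady offset can arise when one charge factor suits magnesium but underestimates calcium's attraction to carboxylates. Every fragment then repeats the error, so their agreement proves little.

Fit the two metals independently to experimental standard binding free energies for acetate. Begin with 0.85 for calcium and 0.80 for magnesium, applying each to the carboxylate partner too and preserving neutrality. Repeat the peptide runs, and recommend a mineral only where its advantage clearly surpasses that with acetate. Acetate fitting does not guarantee peptide accuracy, so check close calls by titration.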